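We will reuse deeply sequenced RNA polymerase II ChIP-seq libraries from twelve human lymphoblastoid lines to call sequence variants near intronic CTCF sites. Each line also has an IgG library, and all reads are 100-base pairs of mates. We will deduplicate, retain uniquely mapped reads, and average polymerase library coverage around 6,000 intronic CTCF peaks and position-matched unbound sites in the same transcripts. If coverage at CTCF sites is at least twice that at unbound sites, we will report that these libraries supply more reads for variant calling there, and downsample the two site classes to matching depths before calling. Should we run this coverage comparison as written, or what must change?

A twofold excess of polymerase reads at intronic CTCF sites could have several origins. Polymerase may slow there, looping may crosslink these sites to polymerase-rich promoters, or accessible chromatin may shear and be recovered more readily. The design does not separate these, and I would object if the authors claimed pausing. They claim only that the libraries supply more reads. A fragment carries the donor's sequence however it was recovered, so subtracting or dividing by IgG would obscure the quantity they need.

The more serious rival is coverage that does not represent independent molecules from the locus. Amplification could produce that, as could misplaced reads from repeats, but deduplication and unique mapping of paired 100-base reads deal substantially with both. Overlapping mates can count one molecule twice, although manufacturing a twofold difference would require nearly complete overlap in one class and almost none in the other, which is implausible within the same libraries.

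An unfair comparator could also generate the signal, if CTCF sites lay in more active genes or nearer promoters. Matching position within the same transcripts addresses this. Remaining differences in GC content or mappability would help explain the read supply without making it illusory. Strong peaks will contribute disproportionately to the mean, but the statement concerns aggregate supply across 6,000 sites and does not promise that each is callable.

Finally, immunoprecipitation can favor one allele, and downsampling will not undo that. This bears on the accuracy of individual genotypes, about which the coverage comparison makes no claim. Downsampling comes after the measurement and properly serves to equalize depth for calling.

Run the comparison as written. If the ratio reaches two, report that these libraries supply more reads on average at intronic CTCF sites than at matched unbound sites, and downsample as planned. I am confident that the design supports that statement.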